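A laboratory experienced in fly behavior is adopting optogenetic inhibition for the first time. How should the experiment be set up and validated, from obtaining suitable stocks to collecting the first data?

Start with UAS-GtACR1, available from Bloomington, and green LEDs near 525 nm. Cross it to your driver and to a motor neuron driver such as OK371 as a positive control.

Rear in darkness and feed adults 0.5 to 1 mM all-trans-retinal for three days. Handle under dim red light and film in infrared. First confirm rapid, reversible paralysis in the positive control, then titrate your own cross over roughly 5 to 50 µW/mm², measured at the arena floor. Use the lowest effective intensity and check for heating.

Begin with trials lasting seconds, interleaving both parental controls and no-retinal siblings, because flies see green light. Compare unlit behavior too, since strong opsin expression sometimes disrupts it. If it's abnormal, exclude stray light, then lower expression. Verify expression and, ideally, inhibition by physiology, since chloride channels can excite some axons. If that happens, try the established 20xUAS lines of the potassium channel HcKCR1, or Kir2.1 when timing doesn't matter.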